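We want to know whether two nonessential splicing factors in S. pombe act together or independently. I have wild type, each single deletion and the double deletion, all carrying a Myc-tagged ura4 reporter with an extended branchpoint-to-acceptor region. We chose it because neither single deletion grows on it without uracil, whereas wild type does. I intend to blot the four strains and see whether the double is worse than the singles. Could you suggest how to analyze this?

Most people would compare the four bands using the screening reporter, but that can falsely suggest a shared pathway. Wild type may grow on barely detectable Ura4. If the singles are already at background, the double cannot look worse, however the factors act.

Settle the reporter before testing the interaction. Prepare spacings near 12, 16 and 21 nucleotides, avoiding extra acceptors, and compare them with yours by growth, RT–PCR and blotting. Choose one that gives a strong wild-type band and reduced but readily measurable bands in both singles. The singles will probably grow with it, so save your present construct for plates.

Next, subtract background, correct for loading, and divide each signal by wild type. If the singles give fractions a and b, a multiplicative model of independence predicts a × b for the double. Dilute wild-type extract to that level to confirm that you could measure it. If you cannot, move to a stronger reporter.

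Then compare the double with that prediction in independent cultures, including the efficient construct as a detection control. Only then would a double resembling the singles support a shared function.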